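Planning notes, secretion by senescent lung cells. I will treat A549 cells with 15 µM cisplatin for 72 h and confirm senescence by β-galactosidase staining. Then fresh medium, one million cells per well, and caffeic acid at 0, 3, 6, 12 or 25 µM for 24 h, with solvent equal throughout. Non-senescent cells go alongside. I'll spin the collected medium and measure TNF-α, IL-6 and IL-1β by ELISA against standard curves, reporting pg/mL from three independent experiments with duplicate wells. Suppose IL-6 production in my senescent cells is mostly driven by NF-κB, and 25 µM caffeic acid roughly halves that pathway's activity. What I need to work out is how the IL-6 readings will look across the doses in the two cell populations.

Let's start with what sets the reading: the number of living cells, multiplied by secretion per cell, accumulated over 24 hours. Since we change the medium first, IL-6 made during cisplatin treatment is largely gone, and we are measuring new release.

Could caffeic acid lower the reading by killing cells? To mimic the expected effect, it would have to remove roughly a third or more of them early in the incubation. That is unlikely at 25 µM or below, as A549 cells have strong antioxidant defences and caffeic acid generally needs much higher concentrations to kill them. Any lingering cisplatin death also occurs in our zero-dose wells. A viable count at harvest is enough to confirm this.

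We should also consider that the non-senescent cells can keep dividing. Even a full doubling would raise their average number over the day by only about 40 to 50%. That may narrow the gap between populations, but is unlikely to erase a severalfold senescence-associated increase, and it scarcely affects the dose comparison within each population.

So we expect the untreated senescent wells to give the highest IL-6, with a graded decline as caffeic acid rises. If, for illustration, 80% of production depends on NF-κB and responds proportionally, halving the pathway leaves 20 plus 40, or about 60% of the starting value. Our rough expectation at 25 µM is therefore a fall of 30 to 50%, with a smaller fall at 12 µM and changes at 3 and 6 µM that may be hard to resolve. The non-senescent cells should start much lower and stay fairly flat or decline slightly in pg/mL. Even at the top dose, senescent IL-6 will probably remain above theirs, showing partial suppression of secretion.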